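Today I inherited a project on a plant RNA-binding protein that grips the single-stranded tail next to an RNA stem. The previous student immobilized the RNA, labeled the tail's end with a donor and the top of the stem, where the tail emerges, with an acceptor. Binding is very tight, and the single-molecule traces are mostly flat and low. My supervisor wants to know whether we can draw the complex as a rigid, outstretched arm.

I cannot draw that yet. A tightly held tail can still swing, and its end might visit a part of the stem too far from our acceptor to register clearly. A shift of a few base pairs moves a dye around the helix as well as along it, so a neighboring site could look very different.

My first job is to order stems labeled about four and eight pairs in from the junction and image them alongside the original, keeping the same donor. Each needs its own free-RNA and bound baselines. I will record at 100 ms or faster and read hundreds of traces individually, since histograms bury short spikes. I will report the dynamic fraction, compare distributions from those traces, and take kinetics from the position with the widest reproducible range.

Any spikes should persist after washout and be independent of protein concentration, and binding should resist competitor RNA. The support for this approach comes from one protein–DNA system, so I must find the best RNA position empirically. All three may turn out quiet.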